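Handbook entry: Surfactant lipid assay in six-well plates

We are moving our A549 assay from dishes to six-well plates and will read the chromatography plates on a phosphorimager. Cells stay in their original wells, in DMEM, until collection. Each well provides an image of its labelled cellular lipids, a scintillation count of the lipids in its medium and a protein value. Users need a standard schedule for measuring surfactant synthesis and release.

These signals arise as cells build acetate into lipid, so they fade as a crowded monolayer declines, whatever the detector. Secretion per unit protein peaks around day 7, and waiting three weeks for differentiation sacrifices most phosphatidylglycerol synthesis.

1. Seed 3,000 cells per square centimetre in low-glucose DMEM with 10% serum, feeding every two to four days. Heavier seeding probably hastens decline.
2. Change to serum-free medium with 0.5 µCi/mL carbon-14 acetate on day 5 and collect on day 7. This timing matters most. For phosphatidylglycerol, consider days 2 to 4, because its synthesis falls earlier.
3. Multiply extracted lipid counts per millilitre by medium volume and divide by cell protein, to correct for biomass.
4. Record total band signal alongside percentages, since phosphatidylcholine's share can grow while labelling shrinks.
5. Stain an unlabelled well with annexin V and propidium iodide, because dying cells shed lipid.
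6. Never postpone collection for growth arrest, stored lipid or rebounding surfactant protein A, as all accompany deterioration.

The exact peak is uncertain, so compare days 4, 7 and 10 when first using plates.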